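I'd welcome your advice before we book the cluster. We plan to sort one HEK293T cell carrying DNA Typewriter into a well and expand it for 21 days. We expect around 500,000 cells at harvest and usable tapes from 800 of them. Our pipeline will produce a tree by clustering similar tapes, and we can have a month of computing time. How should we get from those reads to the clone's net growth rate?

Spend your allocation on inferring topology and times together. It is tempting to keep the pipeline's tree and have SciPhy re-date it, but doing that to a UPGMA topology more than doubles constant-rate growth in this system.

1. Give the tapes to SciPhy in BEAST 2, with per-tape editing rates, unequal insertion probabilities and a 21-day origin. Set aside about two weeks.

2. Let the model estimate the sampling fraction. Entering 800/500,000 as a constant would cost you roughly a sixth of the growth rate. The fitted fraction may be around tenfold smaller, so read it as an effective parameter.

3. Subtract death rate from birth rate to get r, then compare exp(21r) with your count. Half a million cells corresponds to about 0.62 per day. Also confirm that ln(2)/r resembles your line's doubling time.

Should the allocation fall through, make a UPGMA tree from order-aware distances, scale all branches by 21 divided by its root height, and fit birth-death-sampling on those fixed times. Otherwise, book the month and run jointly.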